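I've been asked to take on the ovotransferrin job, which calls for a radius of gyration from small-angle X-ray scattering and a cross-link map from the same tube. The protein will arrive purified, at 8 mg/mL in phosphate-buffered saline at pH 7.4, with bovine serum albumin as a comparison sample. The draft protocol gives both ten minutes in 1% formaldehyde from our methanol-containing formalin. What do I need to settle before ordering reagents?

The 1% stands out, because it is a dose for cells and these are purified proteins. Both ovotransferrin and albumin aggregate in it within the ten minutes allowed. My radius would come out too large, and albumin would be no safeguard, since it would be damaged too. Nor would the map necessarily warn me, as most links can still fit the crystal structure.

I need BS³, the cross-linker bis(sulfosuccinimidyl)suberate, which preserves the scattering of both proteins at 1 mM. Our buffer has no amines and the right pH, so I can dissolve the powder in it on the day. I'll react for half an hour and quench with 20 mM Tris-HCl at pH 8.

I'll also keep some of each protein untreated and compare background-subtracted curves, watching for an upturn below about 0.5 nm⁻¹.

Formaldehyde at 0.1% for up to 20 minutes would largely spare ovotransferrin, at the price of severalfold fewer identified links than 1% gives. Nothing in this job requires formaldehyde, so I'm rewriting the protocol and ordering BS³.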